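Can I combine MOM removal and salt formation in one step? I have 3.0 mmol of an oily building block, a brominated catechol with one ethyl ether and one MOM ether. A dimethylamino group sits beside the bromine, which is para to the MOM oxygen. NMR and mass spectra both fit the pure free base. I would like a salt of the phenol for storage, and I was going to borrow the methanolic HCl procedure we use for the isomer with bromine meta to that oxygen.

You can, but make the hydrobromide. Success with the meta isomer does not carry over to a bromine para to hydroxyl and ortho to an amino group. Here HCl can both remove bromine and replace it with chlorine, probably through reversible protonation of the ring. With HBr, the liberated halogen is Br₂, which can regenerate your product. Evidence on scope is sparse, so test a small sample first.

For the full batch, cool the free base in 30 mL of dry methanol to −60 °C. Add 0.90 mL of acetyl bromide dropwise, as HBr formation is exothermic. Exclude chloride and any electron-rich scavenger that could consume bromine. Keep it cold for 30 minutes, then stir for roughly 12 hours at room temperature. Once conversion is complete, concentrate under vacuum, skipping aqueous workup.

Use LC-MS to look for the chloride (44 below the ⁷⁹Br product ion, with a 3:1 pair) and the debrominated arene (78 below, with no halogen pattern). The chloride's NMR splitting mimics your product's. Get elemental analysis to establish the salt composition before quoting a yield.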